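When does an unlabelled cell mean only that the label was stopped on its way? Fluorescent lipid can pass between cell populations in transferred medium, yet show no transfer across a fine-pored insert. The membrane possibly retains large carriers, making cell contact seem necessary when it isn't.

Likewise, gene delivery vectors miss some receptive neurons in mature cultures. The cells build a hyaluronan mesh around themselves that probably keeps particles out, and gentle digestion lets more be labelled. In both cases, an apparent property of the cells may belong to something in between.

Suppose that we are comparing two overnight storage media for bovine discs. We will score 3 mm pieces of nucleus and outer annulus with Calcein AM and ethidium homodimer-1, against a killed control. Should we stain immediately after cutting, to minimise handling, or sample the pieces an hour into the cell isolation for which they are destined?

Here too the label must cross an obstacle, and will undercount whatever it cannot reach. Annulus matrix stands where the insert and mesh stood, and could make both media look lethal. Even in small pieces, calcein can miss live outer annulus cells, probably through poor penetration, while ethidium still stains. Healthy tissue reads about 3% viable, versus about 90% after brief digestion. Unlike an insert, matrix cannot be left out, so take the second route under these conditions.

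1. Incubate pieces in 1 mg/mL Collagenase P for 1 hour at 37°C.
2. Stain for 1 hour at 37°C in darkness, wash twice and image.
3. Process fresh tissue from every region identically, and require above roughly 85% viability, because a killed control cannot reveal missed live cells.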